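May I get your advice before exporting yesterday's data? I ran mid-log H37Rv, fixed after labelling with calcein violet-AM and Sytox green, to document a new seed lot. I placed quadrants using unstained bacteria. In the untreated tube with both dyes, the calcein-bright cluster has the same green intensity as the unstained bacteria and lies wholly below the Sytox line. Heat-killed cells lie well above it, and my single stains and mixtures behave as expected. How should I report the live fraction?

Go ahead with your quadrants. They mislead when background Sytox lifts healthy cells over a line set on unstained bacteria, dragging the usual 90–95% baseline down. In that event you would redraw the boundary around the stained live population. Your live cluster already sits entirely on the negative side, so a polygon would capture the same cells.

Apply the existing gates to every file, divide calcein-only events by total bacterial events, and export that percentage with the other three quadrants. Record the culture's age, and make no adjustment for fixation.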